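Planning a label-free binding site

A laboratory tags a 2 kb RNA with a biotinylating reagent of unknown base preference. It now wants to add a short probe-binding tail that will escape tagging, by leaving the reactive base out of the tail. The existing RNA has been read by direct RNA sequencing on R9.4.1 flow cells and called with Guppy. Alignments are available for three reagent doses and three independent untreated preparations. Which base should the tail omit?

These reads come from currents shaped by about five nucleotides at once, and uridine is called least reliably. Transcript-wide mismatches can rise most at U even when cytidine carries the tag, so totals could mislead the design.

Instead, calculate mismatches / (matches + mismatches) at each well-covered position and subtract its untreated mean. Rank the differences and count reference bases in the highest and lowest 5%. Omit the base enriched at the top relative to both the bottom and the whole RNA. Evidence for this ranking is limited, so confirm that the tail alone resists tagging.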